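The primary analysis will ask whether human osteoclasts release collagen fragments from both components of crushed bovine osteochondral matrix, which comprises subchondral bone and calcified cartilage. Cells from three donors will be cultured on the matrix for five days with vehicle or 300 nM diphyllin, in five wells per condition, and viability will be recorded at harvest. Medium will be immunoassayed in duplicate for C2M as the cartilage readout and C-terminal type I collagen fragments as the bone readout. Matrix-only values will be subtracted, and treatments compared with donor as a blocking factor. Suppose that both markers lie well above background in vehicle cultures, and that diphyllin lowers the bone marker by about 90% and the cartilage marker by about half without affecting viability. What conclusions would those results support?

Each immunoassay responds to a soluble collagen epitope. C2M detects a metalloproteinase-generated fragment of type II collagen, which here comes from cartilage, while the type I marker reports bone. Matrix-only subtraction accounts for spontaneous leaching and medium background, so the remaining signals depend on the cells.

Abundant bone fragments could nevertheless mimic cartilage degradation if the C2M antibody recognized them. If no cartilage were degraded, C2M should then follow the bone marker and fall by about 90%. It falls by only half. Even if cross-reaction explained the entire decrease, it would account for only about 55% of the vehicle signal and little of the treated signal. A separate, diphyllin-resistant type I fragment could escape this argument, but would have to bind an antibody selected for a specific type II cleavage sequence, which is unlikely.

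Cell loss could also lower both markers, but unchanged viability argues against a loss remotely large enough to explain these reductions.

The results would support the conclusion that human osteoclast cultures release collagen fragments from both the bone and cartilage components. Release of the bone marker depends strongly on acidification, whereas C2M release is only partly sensitive, with about half persisting at 300 nM diphyllin. This is consistent with metalloproteinase cleavage of accessible cartilage collagen that needs less acidification. The percentages describe these particular fragments in crushed matrix and do not establish the relative masses of tissue removed.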